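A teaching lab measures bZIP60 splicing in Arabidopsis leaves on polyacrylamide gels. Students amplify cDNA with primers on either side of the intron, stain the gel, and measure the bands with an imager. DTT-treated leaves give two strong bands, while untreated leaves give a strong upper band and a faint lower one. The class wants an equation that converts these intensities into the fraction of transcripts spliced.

Start with what enters the PCR: a spliced fraction p and an unspliced fraction 1 − p. Spliced molecules give the short product. A small fraction b of the product from unspliced molecules also runs there, probably because of the double hairpin at the splice site. This happens during amplification, so gels inherit it just as capillaries do.

Divide each intensity by product length to obtain molar signals S and U, assigning half of any heteroduplex to each. Assuming equal amplification, the observed fraction is:

f = S / (S + U) = p + b(1 − p).

When p is zero, f still equals b, so the raw ratio can report splicing where none exists. Genomic DNA has p = 0 and therefore measures b, which a water blank cannot do. Amplify replicates alongside the samples, with matched unspliced input and identical conditions. Rearranging gives:

Percent spliced = 100 × (f − b) / (1 − b).

Accept only signals over three standard deviations above mean background. The derivation requires both bands to respond linearly to template dilution. If the upper band saturates, report background-subtracted copies from a spliced RNA standard curve.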